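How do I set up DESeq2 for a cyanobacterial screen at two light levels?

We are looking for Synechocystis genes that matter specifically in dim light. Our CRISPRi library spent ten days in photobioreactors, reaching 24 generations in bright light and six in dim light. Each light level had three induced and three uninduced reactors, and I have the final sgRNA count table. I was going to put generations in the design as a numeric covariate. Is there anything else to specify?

A linear covariate assumes that four times the generations gives four times the log2 fold change, and your library may not oblige. Imagine a guide that levels off at −4.8 under both lights. It scores −0.8 per generation in dim light and −0.2 in bright, with no biological difference. Slow onset of knockdown pushes the opposite way. Small P values won't protect you, because the bias repeats in every reactor.

Start with a scatterplot of bright against dim fold changes and run a smoother through it. If you get a straight line with slope four, go ahead with linear scaling. If not, correct the counts like this.

Convert the table to counts per million and filter out thinly covered guides. For each light level, call a guide's uninduced average b. Work out how often each strain doubled in each induced reactor with n = m + log2((x + 0.5)/b), where x is its abundance there and m is 24 or 6.

Next comes the step that removes the bend. Put the n values for all six induced reactors side by side, one row per guide, and call limma's normalizeBetweenArrays(N, method="cyclicloess"). Turn the output, n*, back into abundances with b × 2^(n* − m). Scale each column to the reads it originally had, round, and rejoin the untouched uninduced counts.

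Now repeat the scatterplot, because LOESS may have removed the fourfold scale along with the curvature. In ~ condition * exposure, make exposure a 0/1 induction flag if the slope is close to one. Use generations under induction (zero for controls) if it is close to four. Test the interaction with an effect cutoff, for example lfcThreshold=1 and adjusted P under 0.05, bearing in mind that the cutoff is per unit of exposure.

As checks, weakly and strongly depleted guides should both have interactions centered on zero, and ribosomal genes should seldom appear. Guides that vanish under both lights cannot be compared. Evidence for this approach is thin, and it would flatten a real library-wide response to light, so grow your key mutants separately. If you rerun the screen, let the dim reactors reach the same generation count as the bright ones.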